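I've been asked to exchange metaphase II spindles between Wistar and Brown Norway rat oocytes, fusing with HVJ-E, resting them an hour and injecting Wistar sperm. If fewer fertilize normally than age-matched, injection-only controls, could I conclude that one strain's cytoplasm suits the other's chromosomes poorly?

Only one group undergoes surgery before its test, and a cell's reaction to handling can masquerade as an inherent defect. Freshly cut pancreatic slices release too little insulin, probably from cutting stress, making the donor look worse.

In mice, spindle transfer can activate oocytes, probably through calcium entry, so meiosis resumes during the rest. If rats behave similarly, I'd mistake that loss for incompatibility. This is only a suspicion, and even the mouse results vary between labs.

I'll add within-strain transfers and stain some for tubulin and DNA just before injection, looking for more anaphase than in intact oocytes held equally long, since rat oocytes often activate spontaneously after collection. I'll also try injecting first, then immediately exchanging spindles with rapid fusion, starting from the mouse dose of 2.5 µM cytochalasin B. If order is the trouble, that should move fertilization towards the controls.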